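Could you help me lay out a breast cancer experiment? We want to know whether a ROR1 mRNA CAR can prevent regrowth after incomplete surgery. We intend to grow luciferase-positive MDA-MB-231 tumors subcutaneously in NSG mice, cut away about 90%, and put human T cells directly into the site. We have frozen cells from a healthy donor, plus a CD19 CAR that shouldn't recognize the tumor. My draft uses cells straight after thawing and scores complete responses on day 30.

First find out how often your T cells produce complete responses without a CAR. After comparable surgery on subcutaneous U87-derived glioblastoma in NSG mice, locally injected unexpanded T cells wipe out most or all remnants within about a month. An active CAR then looks no better than mock cells, while an inactive one looks excellent against saline. The effect isn't established for other lines, including yours, so I would proceed as follows.

1. Change the preparation. Activate and expand both CAR and control cells for about five days, and deliver mRNA the day before each injection. Expect only partial help, as expanded controls still clear about half of U87-derived tumors.

2. Run a pilot. Match mice for residual tumor and randomize them to saline or mock cells, with the donor, preparation and dose you will use later. Image through day 30. Do this even if mock cells are quiet in coculture, which gives no warning in the glioblastoma model.

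3. Read the pilot. If tumors often disappear with mock cells but not with saline, CAR-independent activity is contributing to your complete-response endpoint.

4. Set up the main experiment with ROR1 CAR, CD19 CAR and mock cells, all from one donor. Start with two local doses, at surgery on day 0 and on day 5.

5. Image repeatedly during days 2–8 and compare log bioluminescence with both controls. On this schedule, expanded cells bearing three tumor-targeting mRNA CARs shrink U87-derived tumors before control regressions begin, at around day 8. Treat that window as a starting point, since your receptor and tumor may follow different timing.

6. Continue imaging through day 30 and your later follow-up, to capture relapse, slow responses and any lasting advantage.

Put the saline-versus-mock pilot on the calendar first, and judge the ROR1 construct by how far it outperforms the donor's control cells.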